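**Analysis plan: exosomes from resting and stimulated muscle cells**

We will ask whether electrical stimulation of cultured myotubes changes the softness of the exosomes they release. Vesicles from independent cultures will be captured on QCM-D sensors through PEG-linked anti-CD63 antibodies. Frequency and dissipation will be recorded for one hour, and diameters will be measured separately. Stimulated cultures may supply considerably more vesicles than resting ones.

**Primary outcome.** The groups will be compared on ΔD/|Δf| at a single common |Δf|. The target will be set within the range reached by every sample and well above baseline noise, before group identities are revealed.

**Rationale.** For tethered exosomes, this ratio increases by roughly 40% with each tenfold reduction in frequency shift. Values taken at one hour would therefore confound vesicle yield with mechanics. Linearly extrapolated zero-shift intercepts would carry the same problem, because they vary with the fitting window.

**Processing.** All runs will share one buffer and capture chemistry. We will analyze the fifth overtone, dividing its frequency shift by five. Both signals will be zeroed immediately before capture to keep offsets out of the ratio. Dissipation will be interpolated at the target shift, and technical repeats will be averaged within each culture.

**Interpretation.** An endpoint difference that disappears at the common shift will be attributed to the amount bound. One that persists between groups of matching diameter will be taken as support for altered softness. If diameters differ, we will repeat the comparison on size-matched fractions.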